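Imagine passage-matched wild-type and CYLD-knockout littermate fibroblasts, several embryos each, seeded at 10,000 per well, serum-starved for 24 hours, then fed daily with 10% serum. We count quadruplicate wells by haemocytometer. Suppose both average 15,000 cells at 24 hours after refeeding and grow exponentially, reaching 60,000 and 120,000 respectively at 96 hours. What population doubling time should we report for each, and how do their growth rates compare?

Let's start the clock at the 24-hour count, since the seeding number precedes attachment, starvation and the restart lag. That gives us 72 hours of exponential growth. Wild-type cells rise fourfold, which is two doublings, and knockouts rise eightfold, which is three.

Could we be seeing more wild-type death instead of faster knockout division? Any losses during starvation precede our interval, and both genotypes enter it at 15,000, so those losses drop out. Death during growth is possible, since CYLD influences survival signalling. To explain the whole gap, though, wild-type cells would need an extra death rate of about 0.23 per day, roughly a fifth of the population daily. That would be heavy attrition for fibroblasts fed fresh serum every day, and nothing here suggests it. Even then, our numbers would hold, because population doubling time measures division minus death. We would need EdU labelling and a death assay only to make a claim about the cell cycle itself.

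So we report population doubling times of 36 hours for wild type and 24 hours for the CYLD knockout. The net growth rates are about 0.46 and 0.69 per day, respectively, so the knockout population grows 1.5 times as fast.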